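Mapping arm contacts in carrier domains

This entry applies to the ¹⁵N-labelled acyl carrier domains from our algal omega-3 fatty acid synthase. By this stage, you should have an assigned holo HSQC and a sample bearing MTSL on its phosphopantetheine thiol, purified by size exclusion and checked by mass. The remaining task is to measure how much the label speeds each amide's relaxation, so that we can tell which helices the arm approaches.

1. Acquire all paramagnetic spectra now, because this sample will become its own reference. Start proton R₂ delays near 0, 8, 16 and 24 ms.
2. Do not default to an ATSL reference. Its slightly different head group can trap the arm in two long-lived states of identical mass, doubling the most informative peaks. Using one component inflates intensity ratios roughly twofold and overstates distances.
3. Reduce the MTSL sample with a fivefold molar excess of ascorbic acid (200 mM stock, two hours, 25 °C). This adds only one hydrogen, so the arm should behave as before. Keep out DTT and TCEP, which release the label.
4. Verify the pH and wait for recovered peaks to plateau, because acid moves peaks and leftover radical broadens them.
5. Compare the peak count with holo. Discard any reference showing doubling, which mass spectrometry cannot detect.
6. Repeat the relaxation series and take Γ₂ = R₂(paramagnetic) − R₂(reduced) to isolate the radical's effect.
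7. If a domain cannot tolerate ascorbate, try ATSL and require single peaks close to their holo positions. Evidence against it is narrow, so it may pass.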